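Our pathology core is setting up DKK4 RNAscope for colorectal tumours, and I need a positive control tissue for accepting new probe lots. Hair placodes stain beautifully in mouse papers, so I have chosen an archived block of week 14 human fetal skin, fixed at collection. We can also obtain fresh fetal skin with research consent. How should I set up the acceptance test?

Those bright images arise because mouse placodes make abundant Dkk4 RNA. Uncultured human placodes appear to make almost none, so your block could fail a good probe, even if it is positive by RT-PCR. Make control blocks from fresh skin cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2. Require clearly more signal than in vehicle explants, which stain faintly. If stimulated skin is blank, investigate both probe and stimulation. The evidence is slim, so also stain your archived block, using EDAR to find placodes, and expect background DKK4.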